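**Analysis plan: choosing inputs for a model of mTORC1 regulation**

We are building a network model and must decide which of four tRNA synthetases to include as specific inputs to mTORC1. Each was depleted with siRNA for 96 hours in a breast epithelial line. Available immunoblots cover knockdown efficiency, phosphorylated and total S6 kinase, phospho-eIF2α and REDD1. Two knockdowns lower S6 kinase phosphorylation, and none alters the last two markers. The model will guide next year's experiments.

**Rationale.** No input will be assigned until protein synthesis has been measured for all four targets. Sustained depletion can leave only about a third of normal synthesis without disturbing either marker. Phospho-eIF2α covers one inhibitory mechanism, and REDD1 abundance is a synthesis rate divided by a degradation constant, both of which may adapt. Relying on them could put a general translation effect into the model as a specific link. Evidence for this failure is narrow, so we will assume no particular deficit.

**1. Measure the rate.** At 96 hours, cultures will receive [³⁵S]methionine/cysteine for two hours in nutrient- and serum-replete medium. Controls will be non-targeting siRNA and background wells given 100 µM cycloheximide 30 minutes before the label.

**2. Calculate.** Acid-precipitable counts will be normalized to cell number. Relative synthesis equals (knockdown − background)/(non-targeting − background).

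**3. Assess the comparisons.** We will compare targets at similar depletion depth. A knockdown that spares both translation and signaling will not count as evidence that the others are specific. Because mTORC1 itself promotes translation, we will also deplete mTOR and measure synthesis to estimate how much of a decline could be downstream.

**4. Match depth and duration.** For each deficit, cycloheximide will be titrated to give measured synthesis just above and below it. Exposure will last 96 hours, with daily replacement of drug and medium. Lactimidomycin will provide confirmation through a different mechanism.

**5. Quantify signaling.** We will report phosphorylated over total S6 kinase as well as the total, because prolonged inhibition can move them in opposite directions.

**6. Assign inputs.** Where matched inhibition reproduces the phenotype, the model will allow an effect through general translation, and no specific input will be added on this evidence. Where signaling falls but synthesis is intact, or the inhibitors fail to reproduce the fall, we will add a provisional input. It will not be labeled direct, since selective loss of a regulator remains possible alongside a non-translational function. Targets lacking a synthesis measurement will stay unresolved.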